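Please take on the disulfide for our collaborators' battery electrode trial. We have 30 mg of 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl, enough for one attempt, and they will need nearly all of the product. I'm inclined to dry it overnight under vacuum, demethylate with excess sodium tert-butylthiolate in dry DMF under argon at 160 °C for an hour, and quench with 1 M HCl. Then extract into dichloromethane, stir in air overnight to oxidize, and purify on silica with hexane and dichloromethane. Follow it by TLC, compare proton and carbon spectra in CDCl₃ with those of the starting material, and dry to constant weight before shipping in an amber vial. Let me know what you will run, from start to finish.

My main concern is what the first demethylation creates. It leaves an aryl thiolate held beside the carbon bearing the other methylthio group. In DMF at 160 °C, that thiolate could attack the carbon, expel methanethiolate and close a five-membered ring to give the dibenzothiophene. The ring is not strongly activated, but the attack is intramolecular and the para naphthyl group can help accommodate charge. The released methanethiolate would itself demethylate more substrate. I can't be sure this outruns the second demethylation, but it would lose a sulfur irreversibly from our only sample.

The proposed checks could also miss it. The dibenzothiophene and the disulfide are both symmetrical, fairly nonpolar and free of methyl signals, with the same number of aromatic resonances. I could ship the wrong compound with clean spectra.

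The other hazards worry me less. Carried-over tert-butyl thiol could form mixed disulfides, but it is volatile and those products are recoverable. Slow air oxidation only costs time. Neither compares with losing sulfur, and simply cooling the reaction might slow demethylation as much as cyclization. Dissolving metals would threaten the naphthyl groups, so I prefer a mild Pummerer demethylation, although the neighbouring sulfurs could complicate that too.

I will hold back the 30 mg and rehearse that route on plain 2,2′-bis(methylthio)biphenyl. I will make the bis-sulfoxide with two equivalents of cold mCPBA, rearrange it with trifluoroacetic anhydride and lutidine, evaporate, cleave with methanol and triethylamine, and stir in air, following by TLC. After washing and silica chromatography in hexane and dichloromethane, I will take both NMR spectra and a mass spectrum, since the unwanted product is 32 units lighter. Only if the model gives disulfide in high yield will I run the real sample identically, dry it to constant weight and ship it in amber glass.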